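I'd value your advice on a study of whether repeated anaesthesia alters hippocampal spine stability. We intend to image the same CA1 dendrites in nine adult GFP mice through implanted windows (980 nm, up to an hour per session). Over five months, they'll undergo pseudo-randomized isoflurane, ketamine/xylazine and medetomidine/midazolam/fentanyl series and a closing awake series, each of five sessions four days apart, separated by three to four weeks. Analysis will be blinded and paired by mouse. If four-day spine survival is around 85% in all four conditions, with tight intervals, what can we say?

The feature I would look at hardest is that the awake series always comes last, when the mice are older, the windows are mature and every animal has had fifteen anaesthetic sessions. For age or window maturation to hide a drug effect, though, it would have to offset all three regimens by nearly the same amount, which is unlikely for such different drugs. Cumulative damage should appear as a drift across successive series, and your varied drug order lets you check that directly. A permanent change that was complete after the first exposure would escape detection, but that is a narrower question, requiring a separate cohort.

The other concern is optical resolution. CA1 spines are dense enough for two-photon imaging to merge neighbours, which inflates apparent survival and can shrink differences. However, you would be detecting about 15% loss per interval, so the measurement is not at its ceiling, and a substantial change among resolvable spines should show. Movement could add false losses in awake sessions, but with comparable image quality after registration, it is unlikely to cancel a real effect so neatly.

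I would take the result at face value: under these schedules, none of the three regimens appreciably changed four-day survival of resolvable CA1 spines relative to awake imaging in the same adult mice. Report each paired difference from the awake condition with its confidence interval, since those limits define what you have excluded. For example, an interval of plus or minus three percentage points would exclude a change of more than about a fifth in the 15% loss rate. Show survival against series order too, and note that the awake reference followed earlier anaesthesia. The conclusion concerns survival, so spine formation and transient changes between sessions would need their own measurements.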